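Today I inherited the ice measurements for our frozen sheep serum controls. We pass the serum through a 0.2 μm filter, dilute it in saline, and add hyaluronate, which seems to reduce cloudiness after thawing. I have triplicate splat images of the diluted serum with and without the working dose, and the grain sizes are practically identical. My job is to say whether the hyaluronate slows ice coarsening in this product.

Could this negative result be hiding anything? It could if we were freezing a cell suspension, since an additive that does nothing alone may inhibit recrystallization once cells are present. But our serum is filtered, so the product is as cell-free as the samples imaged. The existing comparison answers the question. I'll average the ten largest grains per field, divide the hyaluronate mean by the control mean, and estimate uncertainty across replicates. If the ratio sits tightly around one, I'll report no detectable inhibition at this dose.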